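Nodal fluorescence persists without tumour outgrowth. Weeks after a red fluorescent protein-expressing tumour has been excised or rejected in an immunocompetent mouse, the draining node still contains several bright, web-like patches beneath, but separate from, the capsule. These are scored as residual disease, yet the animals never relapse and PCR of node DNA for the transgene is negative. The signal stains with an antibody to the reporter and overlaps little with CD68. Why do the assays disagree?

The assays most likely disagree because the protein has outlasted the cells that made it. Web-like patches beneath the capsule suggest follicular dendritic cells in B cell follicles, which retain antibody-bound foreign protein for months. That explains genuine reporter staining without transgene DNA, relapse or much CD68 overlap.

- Co-stain for CD21/35 and B220 or IgD. Reporter on CD21/35-positive networks within follicles would confirm this, with serum antibodies to the reporter as support.
- Check PCR sensitivity by spiking known numbers of tumour cells into normal node tissue, since rare survivors could be missed.
- If any signal fills intact cells outside these networks, test it by in situ hybridisation for reporter RNA.

Rescore the follicular patches as retained antigen, reserving residual disease for nucleated cells with independent evidence of tumour identity.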